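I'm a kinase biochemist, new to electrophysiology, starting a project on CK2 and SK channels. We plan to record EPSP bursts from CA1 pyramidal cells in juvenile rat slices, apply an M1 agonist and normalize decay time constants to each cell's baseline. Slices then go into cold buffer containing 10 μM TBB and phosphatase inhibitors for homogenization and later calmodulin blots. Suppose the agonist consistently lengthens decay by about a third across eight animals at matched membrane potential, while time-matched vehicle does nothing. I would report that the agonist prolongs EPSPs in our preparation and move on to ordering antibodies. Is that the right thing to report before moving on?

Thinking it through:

The proposed claim is that the agonist prolongs EPSPs, so the relevant risks are those that could lengthen decay without any drug effect. Recording drift, dialysis of the cell and solvent effects should also appear with time-matched vehicle, which does nothing. Muscarinic depolarization could alter decay through voltage-dependent conductances, but membrane potential is matched. Normalizing to baseline handles differences between cells, and consistency across eight animals makes an unusual slice an unlikely explanation.

TBB deserves a look because it inhibits CK2, can affect other kinases and could alter SK channel behavior in living tissue. Here it is added only after recording, together with the phosphatase inhibitors, so neither can have influenced the EPSPs. Their presence in cold homogenization buffer is a sensible way to limit changes in calmodulin phosphorylation before blotting.

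The agonist may also raise input resistance by closing potassium channels other than SK, thereby slowing decay. That would still be a real prolongation. It bears on a later claim that CK2 and SK mediate the effect, which the present statement does not make.

On the supposed results, the conclusion can be held with high confidence. Report that the agonist lengthens the decay of EPSP bursts by about a third in this preparation, and go ahead with ordering the antibodies.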